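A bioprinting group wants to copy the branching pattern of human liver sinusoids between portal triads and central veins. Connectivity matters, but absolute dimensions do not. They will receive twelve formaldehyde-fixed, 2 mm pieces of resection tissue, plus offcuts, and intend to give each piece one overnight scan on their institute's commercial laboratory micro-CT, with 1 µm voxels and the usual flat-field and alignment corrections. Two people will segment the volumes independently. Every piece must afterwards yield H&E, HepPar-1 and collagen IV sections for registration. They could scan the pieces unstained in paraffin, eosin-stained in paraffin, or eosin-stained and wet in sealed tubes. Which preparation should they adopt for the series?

What has to survive into the segmentation is the boundary between each sinusoid and the surrounding hepatocyte plates. Sinusoids are roughly five to ten micrometres wide, so 1 µm voxels sample them adequately, provided the lumen looks different from the tissue. In resection material, some lumens will have collapsed and others will hold blood, and either could make a continuous channel appear to end.

In paraffin, the open lumens fill with wax. Uniform shrinkage is harmless for your purpose, and the block should be stable overnight, but unstained tissue and wax differ only modestly in attenuation. Edge enhancement might make up the difference, depending on your scanner, whereas flat-field and alignment corrections cannot supply missing contrast.

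Eosin adds contrast by binding bromine-containing dye to protein. On the way to paraffin, however, it passes through alcohols that can extract it, and a piece can remain pink while holding too little to help with X-rays. It also stains red cells strongly, so blood-filled lumens may blend into their walls. Keeping the tissue wet avoids that extraction, but water attenuates more than wax, dye can leach into the lumens, and a few micrometres of overnight movement would blur the narrowest connections.

Each piece must then go on to histology. Paraffin processing is routine for all three stains, but heavy eosin loading and any accompanying acid treatment could affect them, particularly if the antibodies are detected by fluorescence.

Nothing you have described establishes which of these losses will dominate. Two segmenters will not settle it either, since both can miss the same invisible branch. The offcuts can, for about three nights of scanning plus histology, without committing any of the twelve pieces.

Before adopting a preparation, scan one similarly sized offcut each way at the intended settings, then section and stain them. Adopt the one whose traced branches best match the registered collagen IV sections while preserving H&E and HepPar-1, favouring unstained paraffin in a tie. If none gives traceable connections, hold the series and seek synchrotron phase-contrast imaging.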